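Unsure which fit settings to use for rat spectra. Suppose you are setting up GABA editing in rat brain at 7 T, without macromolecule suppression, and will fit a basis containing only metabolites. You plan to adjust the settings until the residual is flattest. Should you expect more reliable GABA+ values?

Editing retains macromolecule signal alongside GABA at 3.0 ppm. In human 3 T spectra fitted without a macromolecule component, GABA can broaden across a 3.2 ppm feature, flattening the residual yet tracking grey matter fraction worse. Treat that as a risk in rats at 7 T. Add a two-proton Gaussian at 3.0 ppm and report its sum with GABA. The usual 14 Hz width is for 3 T, so check it against your spectra. Plot the components from 2.8 to 3.4 ppm, and cap the linewidth if the peak covers 3.2 ppm.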